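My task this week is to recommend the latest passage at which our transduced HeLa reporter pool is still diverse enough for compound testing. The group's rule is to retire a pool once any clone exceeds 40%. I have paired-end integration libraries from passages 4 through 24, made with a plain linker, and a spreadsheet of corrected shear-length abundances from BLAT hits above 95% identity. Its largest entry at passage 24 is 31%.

I cannot approve a passage from that 31%, because two steps could be hiding a takeover. A clone whose flank disagrees with the reference can lose almost every read at the identity filter and never reach the spreadsheet. A large clone that does pass will repeat shear lengths, and correction may still leave it below 40% when it is really above.

So I will remap the raw pairs with BWA-MEM, with no whole-read identity requirement. Reads must match the first three genomic bases exactly, align over at least 60, and have high mapping quality if they overlap repeats. I will set ambiguous hits aside and combine positions within about seven bases.

Our linker has no molecular identifiers, so I will divide each site's reads by all assigned reads. PCR can bias that fraction, but it can be much closer for a dominant clone.

These problems are documented in only one line. I will check the settings on clones of known copy number and on known mixtures spanning 40%, then apply the retirement rule to every passage with those settings fixed.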